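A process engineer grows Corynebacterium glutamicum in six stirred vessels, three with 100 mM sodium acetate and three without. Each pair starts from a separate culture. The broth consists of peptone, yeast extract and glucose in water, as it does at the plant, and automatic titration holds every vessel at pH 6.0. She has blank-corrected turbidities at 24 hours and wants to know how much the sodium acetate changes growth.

Write control turbidity as G × B, where G is growth in plain broth and B is any added buffer's effect. Treated turbidity is G × B × A × X, where A is acetate's effect and X is its interaction with that buffer. Dividing leaves A × X. In strongly buffered broth, X can be far from 1 even when B equals 1, so several buffer levels, including zero, are needed.

Here titration holds pH and no buffer is added, so X equals 1. She should simply divide treated by control turbidity within each pair and report the mean and spread.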